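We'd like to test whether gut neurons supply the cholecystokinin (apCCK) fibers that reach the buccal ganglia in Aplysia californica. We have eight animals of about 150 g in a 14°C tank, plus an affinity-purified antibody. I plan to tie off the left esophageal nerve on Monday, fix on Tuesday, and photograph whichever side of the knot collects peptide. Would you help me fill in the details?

Fix on Thursday, and look for lost staining. After three days the ganglion side fades, with no detectable collection of apCCK on the gut side. Going by hands-on experience, Tuesday would show nothing and Wednesday would be hit or miss.

1. Anesthetize with 333 mM MgCl2 and keep the body in cooled, aerated artificial seawater. Make a 1-1.5 cm incision just above the foot.
2. Tie 6-0 silk midway between the ganglion and the left nerve's first branches, effectively severing it. Leave the right nerve alone. Close with 2-0 sutures and cyanoacrylate.
3. On Thursday, re-anesthetize and fix the ganglia with both nerves overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M Na2HPO4.
4. Stain them together and compare mean intensity on each side of the knot with the right nerve at identical settings.

Ganglion-side fading points to a gut source for most stained axons. To confirm it, hold the cut nerve end leading to the gut in 5% biocytin in water for 48 hours at 4°C, then immunostain. Search several fresh preparations for double-labeled cell bodies.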